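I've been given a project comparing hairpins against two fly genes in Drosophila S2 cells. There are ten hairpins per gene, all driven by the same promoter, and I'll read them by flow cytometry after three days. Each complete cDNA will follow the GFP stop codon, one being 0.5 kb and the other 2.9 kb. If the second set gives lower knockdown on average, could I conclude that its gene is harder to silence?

I'd be comparing two groups whose test objects differ in size as well as identity. Whenever a reading depends partly on such a background difference, the difference gets credited to whatever we meant to measure. I remember this from scanning pipette microscopy, where the probe hovers closer to strongly charged surfaces, so a contrast in charge appears as a contrast in height.

For me, insert length could be the charge. In human cells, inserts of 1.5–3 kb behind GFP can make good hairpins look mediocre, particularly at sites far from the junction. The mechanism is unsettled, and I can only suspect the same in fly cells. Still, it would produce exactly this result, and I'd label an ordinary gene resistant.

I couldn't draw that conclusion, or even trust the ranking within the long cDNA. I'll leave the short one whole and split the long one into overlapping reporters of about 400–650 bp. Each hairpin will meet its own fragment, with separate empty-vector and non-targeting controls. If layout caused the gap, it should narrow. If it persists, I'll measure both native transcripts before saying anything about the genes.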